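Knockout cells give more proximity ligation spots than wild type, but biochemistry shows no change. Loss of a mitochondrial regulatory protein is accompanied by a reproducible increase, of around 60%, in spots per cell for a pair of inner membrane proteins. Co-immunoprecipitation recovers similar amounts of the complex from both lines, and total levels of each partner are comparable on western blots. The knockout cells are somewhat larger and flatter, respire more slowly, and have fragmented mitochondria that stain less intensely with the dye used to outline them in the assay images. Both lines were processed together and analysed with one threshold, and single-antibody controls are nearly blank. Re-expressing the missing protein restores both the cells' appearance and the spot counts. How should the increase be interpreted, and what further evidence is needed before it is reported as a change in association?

Treat it for now as more PLA signal per cell, most likely caused by altered morphology or unequal dye loading. Larger cells can contain more mitochondria, and flatter cells put more spots in focus, while blots loaded by equal protein hide differences per cell. MitoTracker Red CM-H2XRos can lower PLA counts, so if that is your dye, the brighter wild-type cells may be losing more spots. Rescue shows that the effect depends on the missing protein, but it restores morphology and probably dye uptake too, so it cannot separate these explanations. Blank single-antibody controls do not separate them either.

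Start by checking spot counts against cell area in your existing images. If both lines fall on the same trend, size probably explains much of the increase. Then repeat the PLA in wild-type, knockout and rescued cells with and without dye, since other dyes may or may not interfere. If the gap narrows without it, the dye contributed. Count from whole-cell z-stacks of the dye-free set and express spots per mitochondrial volume, measured on parallel coverslips using a potential-independent marker such as TOM20 or HSP60. The weaker dye staining probably reflects lower membrane potential, so a dye mask with one threshold would underestimate knockout mitochondria and inflate the normalized result.

If the increase survives, test accessibility and crowding. Fragmentation and remodelled cristae can change both antibody access and protein packing. Compare immunofluorescence for each partner, and run PLA for a constitutive inner membrane pair and an unrelated pair with epitopes on the same side of the membrane. A similar rise in these indicates a general effect. Inducing fragmentation or depolarization in wild-type cells, for example with DRP1 overexpression or brief FCCP treatment, tests whether those changes suffice. Also confirm specificity by knocking down each partner, and check that spots are not merging in wild-type cells.

The co-IP does not exclude a real change, since detergent can disrupt weak contacts and a 60% difference is easily missed. Seek independent support from crosslinking in intact mitochondria before quantitative co-IP, digitonin blue native PAGE, or FLIM-FRET.

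Report altered association only if the normalized increase persists without dye, is specific to this pair, holds across at least three independent experiments, reverses on rescue and is supported by a second method. With PLA evidence alone, call it increased proximity.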